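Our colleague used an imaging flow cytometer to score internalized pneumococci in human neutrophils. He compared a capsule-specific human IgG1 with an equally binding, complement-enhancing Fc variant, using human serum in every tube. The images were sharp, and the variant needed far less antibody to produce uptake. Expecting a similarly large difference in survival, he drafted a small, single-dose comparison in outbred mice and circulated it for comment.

**Review.** The images establish internalization, but the group sizes depend on an advantage measured with the wrong species' complement for this purpose. A wild-type IgG1 can look very poor in human serum yet opsonize in mouse serum and confer protection. A study sized for a dramatic contrast could then miss a real but modest benefit.

Before ordering animals, he should repeat the selection assay with 2.5% serum from the intended outbred stock. Human neutrophils respond at that concentration. He should run 2.5% IgG/IgM-depleted human serum beside it and titrate both antibodies twofold from 8 µg/mL. Each serum requires its own heated control for both antibodies (56°C for 30 minutes), along with irrelevant IgG1 and antibody-free tubes.

Using unnormalized uptake, he should calculate how many times more parent than variant is needed for an equal response in each serum. If the mouse figure is lower, he should size the study for a smaller effect.

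The variant may well remain better. This pattern has been examined in only one antibody family, so he should test it by adding a parent group at triple the dose and measuring bacteremia and survival.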